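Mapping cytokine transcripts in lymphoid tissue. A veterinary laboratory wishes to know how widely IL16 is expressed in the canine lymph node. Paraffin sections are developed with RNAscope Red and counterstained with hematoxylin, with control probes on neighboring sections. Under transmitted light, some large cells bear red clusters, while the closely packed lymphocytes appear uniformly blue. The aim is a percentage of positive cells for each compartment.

A blue lymphocyte is not necessarily a negative one. Its nucleus fills most of the cell, and a mass of such nuclei can cover sparse red dots while large, heavily labeled cells stay prominent. Because the red reaction product is fluorescent, the remedy is to view the same section with a TRITC/Cy3 filter set.

Each field is recorded both ways and the images are superimposed. Brightfield provides the outlines, and fluorescence provides the counts. Dots between cells stay unassigned, and diffuse or green-emitting material is treated as probable autofluorescence. Limits for dot size, intensity and number come from the negative probe at matching settings. A cell below those limits is reported as "not detected," provided the positive control shows intact RNA. Percent positive and signal strength are tabulated separately.

Masking has been described qualitatively in mouse marrow and is only plausible in lymph node. It should therefore be measured in each compartment, as the number of cells positive by fluorescence alone divided by all fluorescence-positive cells. The approach does not work with DAB, which does not fluoresce.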